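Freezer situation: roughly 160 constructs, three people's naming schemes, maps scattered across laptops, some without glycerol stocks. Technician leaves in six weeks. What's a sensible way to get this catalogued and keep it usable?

Build one shared spreadsheet, and start with whatever only the technician knows.

1. This week, collect every map into a backed-up lab folder and photograph the boxes.
2. In week two, go through the tubes together and assign permanent sequential IDs. Record old names, insert, backbone, resistance, host strain, maker, location, map link and verification status.
3. In weeks three and four, retransform anything worth keeping that lacks a stock, irreplaceable constructs first. Freeze duplicates in 15 to 25% glycerol in separate minus 80 freezers.
4. In week five, get whole-plasmid sequences for important or mapless constructs, leaving week six for stragglers.

Name a successor, and require an entry and map before anything new is frozen. Before the technician goes, have someone else find ten constructs using only the sheet.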